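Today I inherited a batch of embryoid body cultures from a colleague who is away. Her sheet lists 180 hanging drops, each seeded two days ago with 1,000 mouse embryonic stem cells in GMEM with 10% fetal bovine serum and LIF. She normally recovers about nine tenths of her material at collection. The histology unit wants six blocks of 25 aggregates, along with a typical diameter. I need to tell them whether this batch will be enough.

The answer depends on whether I can count each drop as one aggregate. That fails when this many mouse ES cells hang in serum-free N2B27, where they typically form several aggregates of unequal size. Her sheet says serum and LIF, however, and in that medium the cells of a drop gather into a single body. The ordinary calculation applies, and I have no need for a separate pilot to estimate aggregates per drop.

First comes the yield. I have 180 drops with one aggregate each, and at her usual recovery that gives 180 × 0.9 = 162. Histology needs 6 × 25 = 150, leaving about 12 spare. Recovery has to stay at or above five in six, so careful handling is what matters most today.

Second, I'll give the lids the usual look under the dissecting microscope and subtract any drops that have dried or run together.

Third, I'll rinse the drops into a non-adherent dish, using a wide-bore tip to avoid damage, and check the lids for anything left behind. I'll work promptly, since aggregates left touching can fuse.

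Fourth, I'll photograph the collection with a calibrated scale and count it. For each aggregate I can convert projected area A to an equivalent diameter with d = 2√(A/π), then report the mean and spread. Loose cells and fragments can be excluded as debris in the normal way. Each aggregate can be described as having started from roughly 1,000 cells.

Finally, I'll fix them and divide them into six groups of 25, keeping the remainder as replacements. I'll mark the diameter as a live measurement, because processing can shrink tissue.

I can tell the unit now that the batch should be enough, with a modest margin, and send the exact count and diameter this afternoon.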